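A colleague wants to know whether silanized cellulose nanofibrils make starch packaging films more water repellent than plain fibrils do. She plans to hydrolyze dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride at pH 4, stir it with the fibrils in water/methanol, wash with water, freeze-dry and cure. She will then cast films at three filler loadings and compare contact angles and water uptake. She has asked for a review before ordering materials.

The film comparison is reasonable, but the reaction should run at pH 8. In at least one type of cellulose nanofibril, this silane is essentially absent after treatment at pH 4 followed by water washing before the cure. She could end up comparing plain fibrils with plain fibrils and concluding that the silane does nothing for repellency. At pH 8, that same material becomes positively charged and keeps silane through water and ethanol washing.

For each gram of dry cellulose, she should proceed as follows.

1. Disperse 33 g of 3 wt% fibril suspension in 133 mL methanol.
2. Add 83 mL of 42 wt% silane solution to 333 mL water, adjust to pH 8, and mix for 2 h at room temperature.
3. Combine the two and stir for 24 h.
4. Centrifuge, wash thoroughly with water, and freeze-dry.
5. Cure at 110–150 °C for 1–3 h.

These amounts work, although such a large silane excess may be more than she needs.

Because her fibrils may behave differently, she should begin with small batches at pH 4 and pH 8. After curing, she should wash both with water and ethanol and compare their infrared spectra with that of untreated fibrils. Retained alkyl bands near 2850 and 1467 cm⁻¹ count as a pass. If the pH 4 batch passes, her original recipe can stand.

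She should also expect the pH 8 product to contain particles of about 10 µm, and it may not redisperse fully after drying. Since roughness affects contact angles, the films need inspecting for lumps before measurement.

My recommendation is to order materials for the pH 8 route and cast the film series once a small batch has passed the infrared check.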